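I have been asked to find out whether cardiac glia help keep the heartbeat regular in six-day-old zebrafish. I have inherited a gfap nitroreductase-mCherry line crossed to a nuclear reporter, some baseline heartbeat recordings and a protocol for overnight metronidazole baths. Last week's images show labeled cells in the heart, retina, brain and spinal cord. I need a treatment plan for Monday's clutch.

A bath would also hit brain glia, which could itself alter rhythm. I will inject metronidazole or vehicle into the caudal vein during days 3 to 5. Whole-body dilution looks discouraging, but the heart receives the bolus before it disperses. The drug can enter nervous tissue, yet too little may arrive to kill cells. I will pilot for the lowest effective dose, calculating 1 − treated mean / vehicle mean from background-subtracted mCherry in heart and retina. If both signals fall, I will reduce the dose. Evidence for sparing is thin, so I will inspect the brain too.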